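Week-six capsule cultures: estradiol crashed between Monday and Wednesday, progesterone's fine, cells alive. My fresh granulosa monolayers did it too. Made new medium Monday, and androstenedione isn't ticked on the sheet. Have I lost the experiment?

Almost certainly not. Monday's medium very likely lacks androstenedione. Granulosa cells need supplied androgen to make estradiol but not progesterone, and the same drop in fresh monolayers points to the medium rather than aging capsules. Two days without substrate should do no lasting harm.

Save some of Monday's bottle and the spent medium, then feed today with a fresh, complete batch. Use your usual androstenedione concentration, typically 0.1 to 1 µM, keeping solvent at or below 0.1%. Don't add extra to catch up. Estradiol should rebound within 24 to 48 hours, though capsules may take another medium change to settle.

To confirm it, give spare monolayer wells Monday's medium with and without androstenedione, alongside the fresh batch, and measure estradiol after 24 hours. Recovery with androstenedione alone settles it. If only the fresh batch works, suspect that Monday's also lacked FSH, if you normally add it. If neither works, make new androstenedione stock, thaw fresh FSH and rerun a previously high sample to check the assay.

Record the lapse and flag the estradiol values from that interval and the first recovery collection, excluding them with the reason stated if the omission is confirmed. Flag the matching progesterone values too, since the medium differed. Your earlier data stand, and you can keep to the original schedule.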